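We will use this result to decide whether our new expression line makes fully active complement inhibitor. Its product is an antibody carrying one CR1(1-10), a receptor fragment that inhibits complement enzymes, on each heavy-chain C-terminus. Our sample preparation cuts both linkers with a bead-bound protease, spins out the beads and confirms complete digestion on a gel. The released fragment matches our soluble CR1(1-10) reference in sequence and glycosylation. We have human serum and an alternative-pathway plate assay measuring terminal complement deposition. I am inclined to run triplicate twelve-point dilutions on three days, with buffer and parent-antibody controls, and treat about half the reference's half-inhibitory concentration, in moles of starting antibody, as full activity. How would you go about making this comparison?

Is one half the right benchmark? Each antibody has two heavy chains, each carrying one CR1(1-10), so complete cleavage releases two fragments per starting molecule. If the reference gives half inhibition at some concentration, an equally active digest reaches that fragment concentration with half as many moles of antibody. The arithmetic holds.

Would the two fragments really act independently? On an intact antibody, I could not assume so. Tethered domains might bind neighbouring C3b molecules with extra avidity, or obstruct one another, moving potency in either direction. But both linkers are cut here, and the gel confirms it. What enters the serum is free fragment matching the reference in sequence and glycosylation, so a potency difference would reflect how much is properly folded and functional. That is the relevant test of whether the line makes active inhibitor domains.

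Could something else in the digest change the readout? Leftover protease might cleave complement proteins, but it is bound to beads that are spun out. The antibody portion remains, yet soluble antibody should have little effect in an alternative-pathway assay, where the usual buffer suppresses the calcium-dependent classical pathway. The parent-antibody control would show any appreciable contribution, and the buffer control defines uninhibited deposition.

Can the assay resolve the difference that matters? If half the fragments were inactive, the midpoint would shift from half the reference value to about equal to it, a twofold change. Complement amplification makes the curves nonlinear, but equal concentrations of the same active fragment should still give equal inhibition in the same serum. Twelve dilutions in triplicate should locate each midpoint well, and three days will show how reproducible their ratio is, which suits a criterion of about one half.

I would make the comparison just as proposed. I am confident that a half-inhibitory concentration near half the reference's, expressed in moles of starting antibody, is the right expectation for fully active CR1(1-10) released from this product, so go ahead.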